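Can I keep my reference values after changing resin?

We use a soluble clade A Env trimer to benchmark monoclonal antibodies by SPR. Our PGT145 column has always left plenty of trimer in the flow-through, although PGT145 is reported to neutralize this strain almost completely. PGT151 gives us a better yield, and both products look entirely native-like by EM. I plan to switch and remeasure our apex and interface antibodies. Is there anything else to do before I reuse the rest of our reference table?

The trimer in your flow-through is the clue. Unless the column is overloaded, PGT145 is probably picking out a subset, so your existing table may describe a skewed population. Nearly complete neutralization does not rule that out.

A column selects entire molecules, and Env molecules differ in glycosylation at many sites. Binding can therefore shift well outside either footprint without any change in EM. Provisionally, expect CD4-site and V3-glycan binding to rise with PGT151. That expectation rests on one clade C genotype, and the glycan explanation is correlative, so establish the direction and size for your protein.

1. Pass the flow-through over fresh PGT145 resin. Trimer that still fails to bind suggests selection. Low PGT145 Fab stoichiometry on broadly purified trimer would support this.

2. Make three preparations from the same harvest, using PGT145, PGT151 and 2G12 as a less selective reference. Keep size exclusion identical.

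3. Run your whole panel at matched trimer capture, including apex, V3-glycan, CD4-site, interface, fusion-peptide and gp41 antibodies. This step matters most. Do not scale the results to VRC01 or another supposedly unaffected antibody, because it may have moved too.

4. Examine response levels and off-rates separately, since an unchanged off-rate can accompany a different number of available sites. Titrate Fabs and calculate Fabs per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

5. Compare any shifts with glycan mass spectrometry resolved by site. An overall profile can trend one way while individual sites go the other.

6. Pick the resin that retains the epitopes you benchmark, and rebuild the table on that material. For wide coverage, consider 2G12 or a defined mixture of preparations.

Record the column beside every reference value, and do not assume that a shift in soluble-trimer binding implies a shift in neutralization.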